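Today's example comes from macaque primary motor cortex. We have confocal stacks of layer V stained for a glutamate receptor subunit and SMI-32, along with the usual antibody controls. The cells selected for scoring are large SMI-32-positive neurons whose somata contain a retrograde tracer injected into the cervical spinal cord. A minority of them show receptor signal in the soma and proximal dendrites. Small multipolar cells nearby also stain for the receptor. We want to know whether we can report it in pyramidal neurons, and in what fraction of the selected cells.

SMI-32 detects a neurofilament protein that is not exclusive to pyramidal cells. It also labels dendrites of some large multipolar neurons, probably interneurons, although the evidence about them is sparse and qualitative. That matters when SMI-32 is your only reason for calling a small double-labeled subset pyramidal. A receptor confined to interneurons could pick out exactly those exceptions. You would then withhold the name until you had checked cell shape and tested the receptor against a marker such as neurogranin.

But look at how our cells were chosen. Each contains tracer carried back from the spinal cord. Corticospinal neurons are layer V pyramidal cells, and cortical interneurons do not send axons there. Their identity is already established independently of SMI-32, so we can go ahead with an ordinary colocalization count.

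First, check the controls for antibody specificity, bleed-through and autofluorescence, as you would in any fluorescence experiment. Second, set a threshold for receptor positivity from the background and controls, and apply it consistently to images acquired with the same settings. Third, step through the optical sections of each selected neuron. Make sure that the receptor signal belongs to the tracer-containing soma or its attached dendrites, since a flattened projection can superimpose a neighbor's process. Fourth, count each cell once, and divide the number that are receptor-positive by the number scored. Keep that fraction separate for each animal.

Finally, state the result plainly: the receptor is present in a subset of corticospinal pyramidal neurons. Say that the denominator is tracer-labeled, SMI-32-positive cells, because you have not sampled every kind of pyramidal neuron. Describe the small multipolar cells separately. A receptor can occur in more than one cell class, and their presence does not weaken your conclusion or call for another round of staining.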